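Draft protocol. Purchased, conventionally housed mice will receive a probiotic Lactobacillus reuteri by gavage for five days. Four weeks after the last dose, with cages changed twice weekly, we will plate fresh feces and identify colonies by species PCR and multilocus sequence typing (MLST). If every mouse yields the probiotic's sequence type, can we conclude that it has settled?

Comments. Mere passage of the dose is the obvious worry, but four weeks of clean cages make that unlikely. My concern is that one label decides what counts as yours, in a population nobody has surveyed. Anything else bearing that label inflates the result. In flies, a genetic switch considered specific to the brain also operates in the nerve cord, which probably produces a drop in sleep credited to the brain.

Mice often harbour L. reuteri, so a native strain might pass as your probiotic. That is only a suspicion here, but purchased mice can carry Staphylococcus aureus matching an inoculum's MLST type, even ST8, and yield only the resident, making failure look like complete success. Claiming settlement needs a baseline and finer typing.

1. Culture every shipment before dosing, save isolates, and set aside cages with carriers.
2. Cage sham-dosed shipment mates separately.
3. Compare several colonies per mouse with the stock and residents by genome sequencing, and count only matches.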